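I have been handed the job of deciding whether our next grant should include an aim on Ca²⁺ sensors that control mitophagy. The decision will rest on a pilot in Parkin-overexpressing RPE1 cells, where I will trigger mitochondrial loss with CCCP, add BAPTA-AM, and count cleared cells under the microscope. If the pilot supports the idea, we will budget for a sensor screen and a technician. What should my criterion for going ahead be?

Most people would add 10 µM BAPTA-AM and take a strong block as permission to proceed. I would get that block, but this dose also markedly suppresses general autophagic flux in our line. Since clearance needs autophagy, we could end up funding a search for a mitophagy sensor on the strength of a general defect.

My pilot will use 5 µM alongside CCCP for 3 h, followed by 21 h in fresh medium. I should expect a more modest inhibition, with flux not detectably changed, and I must resist raising the dose for a prettier figure.

That result alone will not justify a salary. It remains open whether the lower dose works by binding Ca²⁺ or by hitting something else. I will also silence the three IP3 receptors together and score by imaging, since blots can miss the clearance defect. Those cells need their own LC3 flux comparison, with and without 200 nM bafilomycin A1.

I will recommend the aim if both 5 µM BAPTA-AM and the knockdown reduce clearance without a detectable loss of flux.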